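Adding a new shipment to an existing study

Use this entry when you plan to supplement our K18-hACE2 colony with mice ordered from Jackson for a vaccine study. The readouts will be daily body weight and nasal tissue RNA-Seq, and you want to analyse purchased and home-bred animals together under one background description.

People usually copy "C57BL/6J" from the cage card, but entire K18-hACE2 cohorts can carry intact Nnt, which that strain lacks.

1. Test purchases and breeders by a PCR distinguishing both Nnt alleles, with deleted and intact controls, because labels cannot establish genotype.
2. Type pups individually wherever the allele segregates, because littermates can differ. Two verified deletion-homozygous parents make this unnecessary.
3. Tabulate genotype against source and vaccine group, because background can mimic a treatment effect.
4. Adjust for genotype where it varies independently, and report confounding where it tracks either.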